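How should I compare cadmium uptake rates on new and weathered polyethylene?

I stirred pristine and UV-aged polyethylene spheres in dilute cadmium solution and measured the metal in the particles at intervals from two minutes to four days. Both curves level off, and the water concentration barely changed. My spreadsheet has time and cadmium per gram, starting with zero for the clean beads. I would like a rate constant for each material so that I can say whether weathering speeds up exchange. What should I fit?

Best answer: Use a model that allows for fast initial uptake. While diffusion layers develop inside the polymer, the flux exceeds its steady-state value, and this transient can supply half the total. The familiar q = qe[1 − exp(−kt)] accommodates it by inflating k, sometimes about tenfold, while still looking convincing. Your two materials may have different biases, so even their ranking could be wrong.

1. Confirm that depletion stayed below 10% and that you worked within the linear isotherm range. Otherwise these equations need modifying.

2. Remove the (0,0) row and fit q = qe − (qe − q0)exp(−kt), with the plateau qe, intercept q0 and rate constant k all free. Your beads did start clean, but q0 represents rapid early uptake, and keeping the origin brings back much of the bias.

3. Fit the transient model by numerical integration from q(0) = 0:

   dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)]

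   Here r0 is the initial rate and τ is the transient's relaxation time. Keep all four parameters positive. Take starting values from step 2, trying several τ values with r0 ≈ q0/τ.

4. Compare errors, early residuals and stability across starts. Choose the transient model if it reproducibly removes systematic misfit, or the free intercept if the transient ended before sampling began. The familiar fit suffices if q0 is negligible and the constants agree. If you cannot distinguish the models, report the range.

5. Calculate K = qe/Cw, with uptake and water concentration Cw both per unit mass, and the uptake constant ku = K·k. Compare k, K, ku and τ separately. Because k describes release and the late approach to equilibrium, it can fall while stronger partitioning raises ku.

6. If internal diffusion limits uptake, calculate the layer thickness δ = akτ/3 for bead radius a, and the diffusion coefficient D = δ²/τ. Check that δ is well below a.

This approach has little independent validation, and extra parameters improve fits anyway, so compare D with independent measurements where possible.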